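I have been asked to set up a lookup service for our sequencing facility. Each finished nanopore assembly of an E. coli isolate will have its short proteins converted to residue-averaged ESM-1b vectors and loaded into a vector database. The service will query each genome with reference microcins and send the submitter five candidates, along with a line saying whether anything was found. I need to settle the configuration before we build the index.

I should configure the index for Euclidean or Manhattan distance and switch off vector normalization. A database running the search changes nothing about the underlying task, which is still to pick a microcin out of a whole E. coli genome using averaged ESM-1b vectors. There, cosine can push a genuine one below fifth place for every other microcin used as a query. My service would then send a confident blank to someone whose isolate has the gene. The other two distances retrieve it around 90% of the time.

For ingestion, I will take all ORFs of 30–150 residues across six frames, because the facility's annotation could omit microcins. I will embed and average these and the references in the same way. I must also read some vectors back from storage. If the database silently rescales them to length one, its Euclidean option will just give me the cosine order.

For retrieval, I will run several references, since they do not all find the same targets. Results will be ordered by increasing √Σ(qᵢ − xᵢ)², where q is the reference and x is the stored vector, with Σ|qᵢ − xᵢ| as the Manhattan alternative.

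For review, I will plot 50 neighbors per reference and flag ORFs that repeatedly take one of the first two places with a gap behind them. Plenty will not look like microcins, so the report should note any double-glycine-type leader of 15–18 residues, hydrophobic residues 4, 7 and 12 positions before cleavage, and adjacent export genes.

The comparison between metrics has not come out the same in every lab, so my acceptance test will submit complete genomes with known microcins under all three settings, ignoring each reference's match to itself. If every setting misses them, I will hold the release and debug extraction and embedding. If Euclidean or Manhattan reliably returns them among the five candidates, I will launch with that setting.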